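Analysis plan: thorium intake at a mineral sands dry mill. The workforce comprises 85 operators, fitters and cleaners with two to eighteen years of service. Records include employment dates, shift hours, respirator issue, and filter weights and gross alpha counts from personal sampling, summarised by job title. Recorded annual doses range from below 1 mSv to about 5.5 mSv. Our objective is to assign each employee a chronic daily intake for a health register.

Air records alone may understate intake severalfold and conceal large individual differences, so we will test them by bioassay.

For everyone, we will first verify sampler efficiency at the measured particle size and correct counts for self-absorption. Thorium-232 intake will be the arithmetic mean alpha concentration × hours × breathing rate ÷ 6, assuming chain equilibrium. Breathing rates will be 1.2 or 1.7 m³/h for observed light or heavy work. Groups with a geometric standard deviation of 2.5 or more will be reviewed.

Long-serving employees and those approaching 5–6 mSv will provide repeated 24-hour urines for ICP-MS, with lung counts where feasible, provided predicted signals exceed detection limits and background. Intake in Bq/day will equal the measurement, less the unexposed control value, divided by the ICRP Type S prediction for 1 Bq/day over that person's employment.

We will compare estimates over matching years, varying particle size, mouth breathing and dissolution rate. Persistent disagreement will prompt investigation of sampling, grouping and respirator use, followed by individual reassessment. No blanket multiplier will be applied.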